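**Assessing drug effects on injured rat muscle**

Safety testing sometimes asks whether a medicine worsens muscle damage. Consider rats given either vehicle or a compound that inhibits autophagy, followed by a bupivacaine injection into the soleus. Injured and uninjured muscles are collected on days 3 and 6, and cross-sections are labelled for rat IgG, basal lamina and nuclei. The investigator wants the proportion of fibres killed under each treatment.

The customary approach counts every IgG-containing fibre as dead, but uptake establishes only that the membrane became permeable. In injured mice with attenuated autophagy, most of a section can stain and yet apparently recover. A drug with similar effects could add tens of percentage points of false necrosis. Dystrophin staining offers no safeguard, since this protein moves inward in both leaky and dying fibres.

Establish normal size and background staining from each treatment's uninjured muscles, then classify entire sections blind. Positive fibres are leaky if they retain their size, outline and peripheral nuclei and have no neighbouring infiltrate. They are necrotic if surrounded or invaded by cells, and these are usually shrunken or irregular. Express each class as 100 × its count / all fibres, listing regenerating and doubtful fibres separately.

The evidence comes from a single mouse line, so survival in rats must be tested. In the corresponding region at day 6, recovery predicts full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin. Replacement predicts small, centrally nucleated fibres expressing embryonic myosin.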